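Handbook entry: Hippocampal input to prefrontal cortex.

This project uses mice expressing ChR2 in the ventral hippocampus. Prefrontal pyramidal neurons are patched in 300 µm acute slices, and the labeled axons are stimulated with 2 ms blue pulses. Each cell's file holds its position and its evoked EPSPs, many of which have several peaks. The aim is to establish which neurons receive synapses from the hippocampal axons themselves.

Most people would reach for tetrodotoxin (TTX) plus 4-aminopyridine (4-AP), and here they should. That recipe needs changing in strongly illuminated cortex in vivo, where direct EPSPs survive 1 mM topical TTX alone. These recordings are in slices, so proceed normally.

1. Record a baseline, to provide a reference.
2. Perfuse 1 µM TTX, which blocks spikes and ordinarily eliminates evoked release.
3. Add 100 µM 4-AP, which blocks potassium channels so that illuminated terminals can release again.
4. Score recovered responses as direct, because intervening neurons still cannot fire.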